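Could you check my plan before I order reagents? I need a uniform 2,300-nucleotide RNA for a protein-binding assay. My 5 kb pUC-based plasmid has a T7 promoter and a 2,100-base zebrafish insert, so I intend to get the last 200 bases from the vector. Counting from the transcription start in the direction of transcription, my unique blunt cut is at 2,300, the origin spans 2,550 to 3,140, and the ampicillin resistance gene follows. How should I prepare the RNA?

Your design is suitable for ordinary run-off transcription. Borrowing length from a vector causes trouble when T7 polymerase has to cross a pUC-type origin, which can stop roughly half the polymerases even though no terminator is marked. Your template ends at 2,300, which is 250 bases before the origin begins. The origin remains on the linear DNA, but the polymerase runs off without reaching it, so you can keep the construct as it is.

1. Check the plasmid sequence to confirm that it has a single T7 promoter and that the enzyme cuts only once.
2. Digest enough plasmid for both a pilot and the main preparation. Run a sample beside uncut plasmid and look for complete conversion to one 5 kb band. Any remaining circles would let transcription continue past your intended end.
3. Clean up the DNA on a column, elute it in RNase-free water, and measure its concentration. There is no need to separate the backbone from the insert.
4. Set up a small transcription according to your kit's instructions. A typical starting point is 1 microgram of template in 20 microliters for two hours at 37 °C.
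5. Treat the reaction with DNase, then purify the RNA to remove enzymes and free nucleotides.
6. Heat an aliquot in denaturing loading buffer and run it on a denaturing agarose gel beside an RNA ladder. Expect one main band at 2,300 nucleotides. If you see longer products, recheck the digest first. A downward smear suggests degradation, while a sharp shorter band could reflect a stop within the transcribed sequence.
7. If the pilot is clean, scale up, quantify by absorbance, and freeze single-use aliquots at −80 °C.

Once the gel confirms a single product, use the full 2,300-nucleotide length to calculate molar concentrations for your binding curves.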